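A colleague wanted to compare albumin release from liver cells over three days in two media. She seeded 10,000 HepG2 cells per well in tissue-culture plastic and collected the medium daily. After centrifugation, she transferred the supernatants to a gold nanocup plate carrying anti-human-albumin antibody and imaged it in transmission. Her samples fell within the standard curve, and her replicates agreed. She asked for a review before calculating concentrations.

Her procedure is sound. Nanocup assays do run into trouble when the signal must come from cells adhering to the gold. Because the sensor sees only a thin layer, epithelial cells such as Caco-2 can read weakly on bare metal or when seeded at 10,000 per well. The starting remedy there is a washed film of 100 µg/mL polyethyleneimine and 20,000 cells, although laboratories differ on the benefit and anyone using it should check against bare gold.

Here, only supernatant reaches the sensor. The antibody already holds albumin close to the surface, and cell adhesion to gold plays no part. Adding a charged polymer would invite nonspecific protein binding, while doubling the cell number would alter a culture that already yields measurable samples.

She should go ahead with the usual analysis. That means subtracting the appropriate unused-medium blank, reading concentrations from standards prepared in each medium, and correcting for dilution. If she wants release per cell, she should also normalise to cell counts from the culture plate.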